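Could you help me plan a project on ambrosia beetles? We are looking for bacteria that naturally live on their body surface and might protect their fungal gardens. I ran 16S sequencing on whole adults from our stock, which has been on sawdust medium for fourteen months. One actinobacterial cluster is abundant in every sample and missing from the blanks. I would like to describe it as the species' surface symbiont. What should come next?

That description could be wrong about both where the bacterium lives and whether wild beetles have it. Fungus-farming ants illustrate each risk. Some gain cuticular *Pseudonocardia* in captivity, although *Acromyrmex* retains its native strains, and others carry a nearly identical form in the gut. That evidence is limited and comes from ants, so test your beetles directly.

1. Above all, collect from several independent wild galleries, preserving young and older adults as soon as you open the wood.
2. Separate external cuticle, gut and fungus-carrying organs, and sequence each directly. Culturing can make a rare strain look important.
3. Process blanks alongside them to judge faint signals. A real resident need not dominate the reads.
4. Rear beetles from those same galleries, and repeat the dissections over the following year or so to see what they gain.

Call it a natural surface associate if wild cuticles are consistently positive. If well-sampled wild cuticles are negative while reared ones are positive, report probable laboratory acquisition. If only guts are positive, record a gut associate. For now, its natural surface status is unknown.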